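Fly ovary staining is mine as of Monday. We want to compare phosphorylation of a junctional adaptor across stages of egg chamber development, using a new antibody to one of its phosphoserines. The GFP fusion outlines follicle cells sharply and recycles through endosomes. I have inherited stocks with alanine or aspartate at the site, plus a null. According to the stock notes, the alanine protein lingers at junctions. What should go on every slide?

My instinct is to use wild-type junctions as the positive, but GFP only tells me where the protein is plentiful. If lingering means that phosphate accompanies exit, the phosphorylated molecules may be a fleeting internal population, and those junctions could be blank on a perfect slide.

So I need to catch that population. I'll find a recycling block that visibly piles GFP up inside, since brefeldin A may not work here. Then I'll compare treated and untreated ovaries, scoring intensity and GFP overlap for junctions and interior separately. Alanine and null ovaries get the block too, with any relatives sharing the epitope removed from the null.

I mustn't assume aspartate is negative either. I'll blot it beside wild-type, dephosphorylated and alanine protein. If only it and phosphorylated wild type bind well, it offers an epitope no phosphatase can remove, and stained aspartate junctions would argue that antibody gets in.

This reasoning comes from a single antibody, so I'll repeat the panel before fixing cutoffs. I'm looking for aspartate signal on GFP, an internal gain in treated wild type, and no such gain in negatives.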